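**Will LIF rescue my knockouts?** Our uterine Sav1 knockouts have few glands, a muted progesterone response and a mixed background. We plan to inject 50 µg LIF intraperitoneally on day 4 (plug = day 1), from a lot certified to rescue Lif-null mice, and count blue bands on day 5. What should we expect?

**Best answer:** Most people would worry about dead protein, but your lot's certification covers that.

I would question testing impaired animals once, on a healthy animal's timetable. Until enough time passes, being slow looks exactly like being unable. Some rats learning to press a lever for nicotine fail to favour that lever in early training and are written off, yet favour it later when doses cost more presses, possibly because indiscriminate pressing no longer pays.

Your slow process is progesterone priming, and your early test is the day 4 injection. Expect few or no bands, and a false impression that rescue is impossible.

These uteri become receptive about a day late. Give the LIF at 09:00 on day 5 and collect after blue dye on day 6, when you should find attachment sites. Include vehicle-treated mutants, since some implant unaided. Decidualization may remain poor, so test longer priming through diapause in both genotypes: ovariectomize on day 4, give 2 mg progesterone daily from day 5, add 25 ng estradiol plus LIF on day 9, and examine deciduae on days 11 and 13.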